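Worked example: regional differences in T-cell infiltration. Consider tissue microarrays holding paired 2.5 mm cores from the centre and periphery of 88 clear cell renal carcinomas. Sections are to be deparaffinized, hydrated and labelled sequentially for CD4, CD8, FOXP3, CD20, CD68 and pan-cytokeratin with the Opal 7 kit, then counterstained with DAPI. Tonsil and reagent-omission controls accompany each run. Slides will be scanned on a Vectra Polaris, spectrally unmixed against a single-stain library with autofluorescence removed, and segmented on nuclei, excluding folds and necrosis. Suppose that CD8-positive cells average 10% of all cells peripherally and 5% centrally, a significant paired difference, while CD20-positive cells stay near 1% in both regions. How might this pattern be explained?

My first question is whether light from another fluorochrome could be making cells falsely CD8-positive. To create this difference, it would have to mislabel about one in twenty peripheral cells while largely sparing central ones. After unmixing against single stains and removing autofluorescence, I would expect much smaller residual errors, and substantial crossover should show in the tonsil and omission controls. I don't find that a persuasive explanation.

I also wonder about the denominator, since more tumour cells centrally would dilute the lymphocyte percentages. That would require roughly twice the total cell density, and it should halve the CD20 fraction too. A value near 1% is less precise, but its stability across 88 pairs argues against simple dilution, and necrosis is already excluded.

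I would read this as a real, roughly twofold enrichment of CD8 T cells at the periphery, without matching B-cell enrichment. Most plausibly, T cells are recruited and retained near the tumour's interface with host tissue, while abnormal vessels, hypoxia and local immunosuppression limit their entry or survival centrally. B cells appear sparse in both regions. The counts support this regional difference, although they cannot distinguish those mechanisms or show whether the T cells are functional.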